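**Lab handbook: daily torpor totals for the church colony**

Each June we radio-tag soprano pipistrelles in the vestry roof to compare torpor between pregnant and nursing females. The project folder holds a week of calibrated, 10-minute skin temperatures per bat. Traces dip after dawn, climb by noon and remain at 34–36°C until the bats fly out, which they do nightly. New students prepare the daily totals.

Pre-emergence references hide torpor when skin is still cold at departure. These bats are consistently warm all afternoon and evening, so the standard reference applies.

1. Average each bat's readings just before emergence, because these represent her normal warm state.
2. Set her cutoff 3°C lower to allow for ordinary fluctuation. This margin is a working convention.
3. Count only runs of at least two readings below it, since isolated dips may be noise.
4. Add their minutes from final return to departure, so that totals cover roosting time alone.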